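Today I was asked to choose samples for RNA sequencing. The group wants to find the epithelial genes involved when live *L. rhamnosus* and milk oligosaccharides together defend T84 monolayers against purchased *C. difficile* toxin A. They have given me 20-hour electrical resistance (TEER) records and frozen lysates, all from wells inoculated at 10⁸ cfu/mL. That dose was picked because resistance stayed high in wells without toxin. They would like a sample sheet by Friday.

Before I can look for protective genes, I need protected cells, and these lysates may contain none. Joint protection can peak near 10⁵ cfu/mL and vanish above 10⁷. Heavy inocula grow dense even without oligosaccharides, which may be part of the reason. The toxin-free records cannot reassure me, since an overdose may show only under challenge. I could end up sequencing injury and calling it defense.

So I will settle the dose first.

1. I will wash the bacteria free of MRS broth, which protects by itself, and keep 20% MRS as a separate reference.
2. I will calibrate our toxin batch to leave about 20% of baseline TEER, and choose an oligosaccharide concentration giving under 10% protection alone.
3. I will test tenfold steps from 10³ to 10⁸ cfu/mL, with and without oligosaccharides. Treatments go directly on the cells two hours before toxin, because separating bacteria from the monolayer removes protection.
4. At 20 hours I will calculate R as final over baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin), with toxin in all three conditions.
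5. I will pick the inoculum where the combination most exceeds the summed separate effects, extend the range if that falls at an edge, and confirm it independently.
6. I will record final counts, pH and epithelial viability. Controls will be medium matched for pH with lactic acid, killed bacteria with oligosaccharides, and live bacteria with lactose.

I must not discard yellow wells or add buffer. Protective cultures can reach about pH 5, and neutralizing them may weaken the effect.

The evidence for 10⁵ rests on one strain and one cell line, so our own curve decides. Friday's sheet will request fresh lysates at the confirmed dose, covering the combination, each component and no treatment, all with and without toxin.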